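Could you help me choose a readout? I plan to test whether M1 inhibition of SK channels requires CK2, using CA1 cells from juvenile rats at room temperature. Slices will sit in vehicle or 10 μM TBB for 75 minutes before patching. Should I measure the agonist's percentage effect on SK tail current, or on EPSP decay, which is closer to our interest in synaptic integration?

Your second option puts several processes between the drug and the number you record. If the drug alters more than one, you cannot tell whose contribution you removed. Cell biologists meet this pattern when uptake inhibitors also reduce particle attachment, for unknown reasons, and so seem to block entry better than they do.

In your cells, TBB can draw out EPSPs by itself, even with SK blocked. The agonist may then add almost nothing, although it still cuts SK current by about half. Because you patch after incubation, percentages would hide the change, and you would mistakenly credit CK2. This isn't seen consistently across labs, so check by washing TBB in after apamin.

Use the tail current. With perforated patches in 1 μM TTX and 10 μM XE-991, step from −50 to +10 mV for 100 ms. Record baseline, agonist and finally 100 nM apamin, subtracting that last response from the others. Then ask whether TBB reduces the agonist's fractional inhibition compared with vehicle.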